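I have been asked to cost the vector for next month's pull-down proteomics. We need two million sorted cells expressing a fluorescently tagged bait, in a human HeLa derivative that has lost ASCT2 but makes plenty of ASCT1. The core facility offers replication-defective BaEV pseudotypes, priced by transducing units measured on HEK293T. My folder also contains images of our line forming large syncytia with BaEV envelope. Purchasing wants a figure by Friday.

A quick quote based on the facility's units could buy about a thousandth of the vector we need. Those units mainly count entry through ASCT2, and human ASCT1 alone is a very poor route for BaEV particles. The syncytia cannot reassure me, because fusion can be strong while vector entry is negligible.

We only need the bait delivered, so my first recommendation is VSV-G, with its titre checked on our line.

If BaEV must stay, I will request a test aliquot and run a dose series on our derivative, ordinary HeLa and cells lacking both transporters. I want about 100 positive events per target sample. After subtracting background, I will use the positive fraction f to calculate the input as 2,000,000/(f × recovery). Multiplying that input by the tested MOI gives a conservative vector order.

Assuming f = 0.002, half recovered and an MOI of 3, I get two billion cells and six billion units. Evidence outside HEK293T is thin, so Friday's quote stays provisional until I have measured f.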